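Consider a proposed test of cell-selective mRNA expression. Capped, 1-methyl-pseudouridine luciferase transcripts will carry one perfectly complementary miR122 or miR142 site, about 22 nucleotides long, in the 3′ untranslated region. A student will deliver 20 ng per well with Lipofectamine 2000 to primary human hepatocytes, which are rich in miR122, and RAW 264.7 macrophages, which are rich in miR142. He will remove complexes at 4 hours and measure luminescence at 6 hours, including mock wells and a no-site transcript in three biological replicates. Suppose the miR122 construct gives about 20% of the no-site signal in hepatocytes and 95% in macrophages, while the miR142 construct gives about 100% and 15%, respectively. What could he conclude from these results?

The first alternative to consider is that adding 22 nucleotides simply makes a worse mRNA, by altering its folding, stability or translation. To explain these results, that defect would have to cost 80 to 85% of the output. Yet the miR122 construct gives 95% of control in macrophages, and the miR142 construct gives 100% in hepatocytes, so each transcript works essentially normally where its matching microRNA is scarce. The same observation rules out a poor RNA preparation as the explanation. A cell-specific binding protein could in principle repress an insert, but two unrelated inserts would each have to meet such a protein in exactly the cell type predicted by the microRNA. That is far less likely than Argonaute cleaving a perfectly matched site.

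Hepatocytes and RAW 264.7 cells will also differ in uptake, translation and innate responses to transfected RNA, perhaps severalfold. However, each construct is compared with the no-site transcript in the same cell type, so those differences largely cancel. A 22-nucleotide insert should hardly change how a transcript of roughly 2 kb is packaged, and a general difference between the cells could not produce suppression in opposite directions for the two constructs.

He can conclude that a single matching site selectively suppresses expression from this modified mRNA in the cell type rich in that microRNA. The miR122 site gives about fivefold suppression in hepatocytes, and the miR142 site about six- to sevenfold in macrophages, with little or no cost in the other cell type. The reciprocal pattern is strong evidence for microRNA-directed silencing. The figures apply to this dose at six hours in these cultures, and they describe a substantial reduction with 15 to 20% of expression remaining. A seed-mutant site or microRNA inhibitor would confirm the mechanism directly, but he does not need either to draw that conclusion.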